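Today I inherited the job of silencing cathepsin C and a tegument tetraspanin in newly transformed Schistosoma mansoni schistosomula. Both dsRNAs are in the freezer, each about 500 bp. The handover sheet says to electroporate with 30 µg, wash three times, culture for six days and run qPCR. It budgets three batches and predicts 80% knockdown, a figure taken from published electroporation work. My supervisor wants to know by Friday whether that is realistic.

I first need to see whether the source protocol washed its worms. If the cuvette went straight into 1 ml of culture, they also had six days in a full dose of dsRNA. At this stage that soak does most of the silencing, probably through very early ingestion. With our washes, I should expect hardly any loss of cathepsin C, a gut transcript, and about half for the tetraspanin. Soaking alone should take both past 75%.

So I will drop the pulse and washes and leave about 400 worms in 1 ml with 30 µg/ml dsRNA until day 6. I will use Basch Medium 169 with 5% serum, because survival in RPMI is poor. Raising the dose is unlikely to help, and toxicity makes 90 µg/ml my ceiling.

The evidence is thin and laboratories disagree, so I will pilot both genes. Beside the plain soak, I will run a pulse with dsRNA left in, a pulse with washing, and a pulse with dsRNA added afterwards. Each gets its own irrelevant-dsRNA control. The washed wells will tell me what electroporation does by itself.

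Are three batches enough? For 80% power at two-sided 5% significance, I need around 8(s/d)² + 2, where s is the standard deviation of paired ΔCt differences and d = −log2(1 − k) for fractional knockdown k. Assuming s = 0.5 until I have pilot values, 75% needs three or four batches, while 15% needs nearly forty. Delivery has to come first.

My primers must sit outside the dsRNA region, or leftover template could conceal knockdown. I will also check untargeted transcripts and cathepsin activity, since the worms may look unchanged. Any later move to adults or siRNA will need its own delivery test.

On Friday I will say that the target is plausible, provided the dsRNA stays in the wells.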